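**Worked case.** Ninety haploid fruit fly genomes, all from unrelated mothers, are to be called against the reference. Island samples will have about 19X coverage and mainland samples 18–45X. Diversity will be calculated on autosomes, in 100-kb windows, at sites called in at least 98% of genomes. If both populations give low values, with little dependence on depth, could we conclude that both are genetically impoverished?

Accidentally sampling siblings is the usual worry, but the mothers are unrelated. More troubling is that a claim about the whole rests on a retained portion, which reads low whenever the target collects in the discards. Bacteria making a fluorinated sugar phosphate can similarly seem unproductive when only the cells are assayed, because most product is in the medium.

Here the discards are incompletely called sites, which are disproportionately variable. Removing them leaves reference-like sequence and mutes the depth trend, so diverse populations could appear impoverished.

Select genomes by depth instead. Using all sites called in each pair, plot distance against depth, and analyse genomes above the plateau's start, perhaps near 25X. If the island genomes fall short, report only their diversity divided by that of mainland genomes near 19X, over the same regions.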